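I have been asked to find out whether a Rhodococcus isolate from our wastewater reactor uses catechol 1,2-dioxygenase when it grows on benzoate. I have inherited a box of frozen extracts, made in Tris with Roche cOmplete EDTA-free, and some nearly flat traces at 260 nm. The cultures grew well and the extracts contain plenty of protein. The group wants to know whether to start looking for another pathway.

These traces rise only when enzyme that has survived extraction turns catechol into muconate, so they reflect handling as well as biology. That cocktail can almost silence a yeast catechol 1,2-dioxygenase, and freezing can destroy its activity. The evidence covers just one enzyme, so I must check whether my bacterium shares the problem.

I will divide a fresh benzoate-grown pellet and lyse it cold at pH 7.5, half with cocktail and half without, avoiding EDTA. Both halves go straight into the assay, unfrozen, with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C. I will compare their background-corrected slopes at 260 nm.

I also need to return cocktail to some untreated extract at the original dose and contact time. If omission reveals activity and addition suppresses it, I have confirmed interference. Desalting the old extracts would be unreliable because the effect may not reverse.

Until then, I will label the traces inconclusive. Iron loading and other pathways can wait until fresh, inhibitor-free extract fails too.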